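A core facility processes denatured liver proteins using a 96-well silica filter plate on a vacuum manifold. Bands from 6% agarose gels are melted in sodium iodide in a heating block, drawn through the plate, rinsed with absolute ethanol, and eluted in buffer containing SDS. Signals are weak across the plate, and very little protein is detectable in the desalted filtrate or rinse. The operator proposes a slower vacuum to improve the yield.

**1. Will slower loading solve the problem?**

It probably will not. Longer contact could help protein that escapes capture, but hardly any is escaping. The missing material is most likely still on the silica, just as it would be in a spin column. Heating may oxidize it into crosslinked aggregates, although that explanation is unproven.

**2. Which change matters most, and when is it made?**

Put about 1% fresh DTT or β-mercaptoethanol into every sample before it enters the heating block. Even 2% DTT is insufficient if supplied only at elution. For binding, use final concentrations of 5 M NaI and 1 M NaCl, with a pH just under 5 for a modest gain below about 25 kDa. Keep the absolute ethanol rinse, and release the protein with 0.1% SDS in 20 mM Tris at pH 8.

**3. How should the facility verify the change?**

Silica products vary, so it should test its own plate with known loads melted with and without reductant. On SDS-PAGE, compare equal proportions of all fractions with diluted input. Expect stronger eluates with little change in the filtrate.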